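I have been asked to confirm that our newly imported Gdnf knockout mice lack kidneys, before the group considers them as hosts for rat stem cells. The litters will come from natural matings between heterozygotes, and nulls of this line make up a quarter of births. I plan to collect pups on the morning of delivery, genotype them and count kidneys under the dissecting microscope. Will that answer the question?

Counting at birth misleads when the animals that matter have dropped out beforehand. That is the danger with rat cells in Osr1-null embryos. Kidneys develop only above about 30–40% rat contribution to the tail, and strongly chimeric embryos do not outlast E14.5, so the remaining pups can make a successful rescue look like a failure.

My litters come straight from matings and contain no donor cells. There is no chimerism to vary between embryos, and nulls arrive at the one-in-four frequency expected from the cross. The newborns therefore represent the genotype fairly. An earlier harvest would cost pregnant females without correcting any bias, and tail cytometry would have nothing to measure.

I do need to check cages promptly, because pups without kidneys die soon after delivery. I will include any found dead, score each as having zero, one or two kidneys before seeing its genotype, and note rudiments separately. Wild-type and heterozygous littermates will provide the comparison. I am setting up the crosses and scoring newborns as planned.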